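Disable one function, and you often disable another that uses the same parts. Replace all the aromatic residues in the floppy segments of the protein TDP43, and both droplet formation and RNA splicing suffer. Droplets look essential, until you learn that two of those residues support splicing separately.

Likewise, a yeast complex that marks where DNA copying starts can be mutated to stop it splitting ATP. Under stringent conditions, the mutant also binds DNA poorly, so splitting ATP looks more important than it is. Both tools remove more than advertised.

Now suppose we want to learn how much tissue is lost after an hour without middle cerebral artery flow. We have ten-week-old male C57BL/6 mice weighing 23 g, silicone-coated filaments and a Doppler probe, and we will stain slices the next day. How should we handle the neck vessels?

The tempting move, closing the common carotid, is our sweeping mutation. Its second job is supplying the posterior cerebral artery in the half or so of these mice without a basilar connection. We would charge posterior damage to the middle cerebral artery.

Closure can infarct the hippocampus and thalamus, roughly doubling the lesion, so leave the carotid open. Unlike a smaller mutation, that needs a supplement: tie the pterygopalatine temporarily, or collateral flow keeps ischemia shallow. Use a 0.23 mm filament with a 1.5 mm coating to spare the posterior artery's origin. Not every lab finds the same, so examine your own posterior slices.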